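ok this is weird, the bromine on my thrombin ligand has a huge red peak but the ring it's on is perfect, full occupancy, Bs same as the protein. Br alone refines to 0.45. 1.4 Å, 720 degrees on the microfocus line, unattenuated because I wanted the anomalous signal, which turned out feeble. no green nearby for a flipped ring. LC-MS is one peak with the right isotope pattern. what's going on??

You've almost certainly knocked the bromine off with the beam. Carbon-bromine bonds are very radiation sensitive and can break well before diffraction fades. The ring stays bound while the released bromide wanders off, which explains the perfect ring, low Br occupancy and feeble anomalous signal. Your LC-MS argues against a debrominated impurity in the stock.

You can test this with the images you have. Reprocess them in consecutive blocks, each just wide enough to be reasonably complete, probably 90 to 180 degrees. Refine the same model against each, with the Br B factor fixed near that of its ring and its occupancy free. A steady decline settles it, and an early minus late difference map should show a strong peak on the bromine. Thrombin's disulfides will probably show damage too. On an unattenuated microfocus beam, even the first block may be well below full occupancy, so estimate the dose with RADDOSE-3D.

For the final model, use the earliest complete block, even if it costs a little resolution. Recalculate the anomalous map from it too, since the peak may improve without the later frames. Keep the ligand intact at full occupancy, let the Br occupancy refine separately, and note the radiolysis in the deposition. If occupancy stays near 0.45 even in the earliest frames, either cleavage was very fast or the bromine was lost beforehand. LC-MS of an unexposed crystal or the soaking drop would distinguish those.

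If you recollect, attenuate to a few percent as a starting point, match the beam to the crystal or use a helical scan, and aim for about 1 MGy or less over 360 degrees. Merge several crystals if you need more signal. Check the energy as well: the Br edge is at about 13.47 keV, so a standard setting near 12.7 keV gives very little anomalous signal. Use about 13.6 keV, and collect the gentle pass before any high resolution one.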